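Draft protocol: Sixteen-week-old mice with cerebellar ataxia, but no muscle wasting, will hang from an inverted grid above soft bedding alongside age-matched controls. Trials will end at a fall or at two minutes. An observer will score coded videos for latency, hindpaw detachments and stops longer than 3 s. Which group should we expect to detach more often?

Comments: Observer bias is the usual concern, and coding the videos deals with it.

Detachment, however, records lost contact without recording why. Where a task allows a cautious strategy, the least able may keep the most contact, probably because they have no margin to spend. Here the ataxic mice are strong enough to hold fast, while controls can climb freely. Reading detachments as failures would therefore make the controls look impaired.

Expect controls to release their hindlimbs far more often, perhaps twentyfold, with little difference in latency, although this rests on a single model. Ataxic mice tend to stay attached and make short stops, many of which your threshold would miss.

1. Count a release when the hindpaws leave while the forepaws hold, and provisionally read more as better.
2. Log missed grasps and grip loss ending in a fall separately.
3. Try a 1 s minimum for stops, fix it on coded pilot videos, and read more immobility as worse.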